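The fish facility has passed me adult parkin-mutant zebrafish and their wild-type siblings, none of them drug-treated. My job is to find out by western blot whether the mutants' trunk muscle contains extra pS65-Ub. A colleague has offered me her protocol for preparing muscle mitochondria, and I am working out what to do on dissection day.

Purifying mitochondria might discard the very ones I want. Parkin-deficient flies carry this mark on swollen, damaged organelles, and crude enrichment misses most of the build-up. In fish that remains a possibility to check. I will grind muscle directly in cold RIPA with protease and phosphatase inhibitors, letting membranes dissolve before any spin, and compare equal amounts of protein. Her protocol earns a place only if it preserves the difference in that total extract, which I will blot alongside every pellet and supernatant from both genotypes.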